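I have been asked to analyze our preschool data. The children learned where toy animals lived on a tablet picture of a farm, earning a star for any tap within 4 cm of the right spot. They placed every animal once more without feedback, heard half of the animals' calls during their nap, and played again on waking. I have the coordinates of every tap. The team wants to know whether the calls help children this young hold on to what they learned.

Learners who are rewarded for getting close tend to keep their own slightly wrong locations. A moo carries no coordinates, so presumably it revives the child's spot for the cow.

Distance from our spot could hide that. A tap 3 cm off that slides 1 cm sideways adds under 2 mm of error. Adjusting for baseline error won't help, because direction is already lost.

I'll drop likely pre-nap guesses and match cued and uncued animals on pre-nap error. My primary score will be drift, the straight-line distance between each animal's pre-nap and post-nap taps. I'll report distance from the correct spot too, since a child can be steadily wrong.

I can't assume that children behave like adults. With conditions pooled, I'll first check that mean drift is below mean post-nap error for most children. If it isn't, their offsets may just be clumsy tapping, and I'll use error. Otherwise, I'll test the children's uncued-minus-cued mean drifts against zero. Evidence that drift is more sensitive is thin, so I won't promise a bigger effect.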